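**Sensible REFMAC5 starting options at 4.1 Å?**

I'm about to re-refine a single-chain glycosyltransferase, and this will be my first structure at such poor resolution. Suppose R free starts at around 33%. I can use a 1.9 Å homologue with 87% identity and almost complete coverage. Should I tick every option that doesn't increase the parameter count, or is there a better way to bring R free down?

**Best answer**

Parameter count will mislead you here. Riding hydrogens add none, yet with single-chain proteins at worse than 3 Å they usually leave REFMAC5's R free about half a percentage point higher. Turn them off with MAKE HYDROGEN NO. Keep the automatic X-ray weight, which usually edges out manual choices. Ticking homologue and jelly-body restraints together also gives the best R free less often than running them in succession. So start with 40 cycles using ProSMART restraints from your homologue, and feed the result into 20 cycles of jelly-body alone.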